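Yeast colonies turn smooth when the adhesion gene FLO11 is deleted, and many genes change expression. Yet another equally smooth mutant changes few. Losing FLO11 possibly interrupts signalling too, so colony shape gets undeserved credit.

A bacterial kinase makes a similar trap. Swapping its tail tyrosines for phenylalanine blocks phosphorylation, but probably also separates its subunits, and the resulting fall in polysaccharide is misread as a need for phosphorylation. Both alterations remove more than intended.

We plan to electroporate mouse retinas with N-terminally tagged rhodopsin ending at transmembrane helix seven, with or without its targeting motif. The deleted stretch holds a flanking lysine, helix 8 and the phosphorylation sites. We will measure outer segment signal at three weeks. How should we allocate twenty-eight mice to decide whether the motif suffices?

One deletion again removes several parts, and replication cannot separate their effects.

| Change | Intended loss | Suspected extra loss |
|---|---|---|
| FLO11 deletion | Colony shape | Signalling |
| Phenylalanine | Phosphorylation | Subunit contact |
| Flush cut | Tail signals | Helix anchoring by lysine |

Expect both constructs to stay in the endoplasmic reticulum (ER). Fourteen mice each would merely make a working motif look convincingly inactive.

ER exit here takes the lysine and the motif together, so spend the animals on more constructs. Give four mice each to the bare truncation, motif alone, lysine alone, and both, and four each to full-length, untargeted and ER-resident references. Average the outer segment fraction within each animal. Expect partial rescue with both, and read it as ER escape, claiming targeting only if it exceeds the untargeted reference.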